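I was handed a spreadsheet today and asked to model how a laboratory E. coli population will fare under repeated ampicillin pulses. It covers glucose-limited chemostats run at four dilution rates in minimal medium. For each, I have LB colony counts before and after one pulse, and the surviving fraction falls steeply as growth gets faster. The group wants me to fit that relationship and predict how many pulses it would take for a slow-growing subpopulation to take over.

My prediction multiplies the survival advantage at every pulse, so any bias compounds. What do these colonies actually count? They are the survivors that could also cope with rich agar. Wall-damaged cells from fast cultures may fail there despite being able to recover in minimal liquid, while slow cultures may plate almost fully. A fiftyfold loss on just one side would become a 2,500-fold error after two pulses. My modeled cells never leave liquid.

I cannot simply multiply by fifty, since that rough size rests on one strain and drug. I need most probable number counts at every growth rate.

I will request washed samples from before and after a pulse, each taken through six replicate tenfold series in drug-free chemostat feed medium, out to sterile wells. We will wait until new wells stop clouding, convert the positives with an MPN calculator, and divide after by before. Parallel LB plates will show which conditions, if any, gave usable colony counts.

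I will fit the liquid estimates with their uncertainty. Until then, my curve describes only colony recovery on LB.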